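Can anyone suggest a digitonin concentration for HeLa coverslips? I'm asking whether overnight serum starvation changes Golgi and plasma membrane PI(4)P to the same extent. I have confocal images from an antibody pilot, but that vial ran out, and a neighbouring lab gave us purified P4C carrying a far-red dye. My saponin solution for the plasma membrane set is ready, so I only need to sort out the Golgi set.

You can drop the digitonin set. Your antibody needed two detergents, but SNAP-tagged P4C applied in cold saponin after warm fixation stains Golgi, plasma membrane and endosomes in the same cell. Keeping two sets would throw that pairing away.

Warm 4% paraformaldehyde/0.2% glutaraldehyde in PBS to 37°C and fix on the bench for 20 minutes. Rinse twice and quench in 50 mM ammonium chloride/PBS for 20 minutes. Transfer to ice and wash with 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂ (pH 7.2). Supplement that buffer with 5% BSA, 0.5% saponin and 500 nM probe, and stain on ice for 45–60 minutes. Wash cold three times, refix in 2% paraformaldehyde (10 minutes on ice, 10 on the bench), quench, rinse and mount.

Outline all three compartments with markers, subtract background, and compare each cell's Golgi-to-plasma-membrane mean intensity ratio between fed and starved cultures. Detection may differ between membranes, so the ratio is only relative. Test it with separate 30-minute, 100 nM treatments: PI4KIIIβ-IN-10 should push it down and GSK-A1 up.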